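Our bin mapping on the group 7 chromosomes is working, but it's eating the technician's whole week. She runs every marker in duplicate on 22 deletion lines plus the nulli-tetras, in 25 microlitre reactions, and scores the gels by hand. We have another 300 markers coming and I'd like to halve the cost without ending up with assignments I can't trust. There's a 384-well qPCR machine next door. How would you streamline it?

I'd cut the number of reactions first, then move to small volumes with melt curve scoring.

1. Map in two stages. Run each marker on Chinese Spring, the three group 7 nulli-tetras and water, then only on deletion lines for the chromosome it maps to. That is roughly 15 reactions including repeated controls, against about 50 now. Markers amplifying from several homoeologues may need redesigning.
2. Drop routine duplicates. Nested deletions should give a single switch from present to absent, so repeat just the two lines flanking that switch, plus any that break the pattern. Check in your existing scores that each arm's losses do nest, since a line can retain sequence from beyond its cytological breakpoint and make distal markers look proximal, even in duplicate. If one reproducibly breaks the order for several markers, assign bins from the other lines.
3. Use 5 to 10 microlitre SYBR reactions in the 384-well machine, with 10 to 20 ng DNA and a melt curve. Price the mix first, since it costs more per microlitre than ordinary Taq.
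4. Normalise the DNA into a master plate, check each batch with a control gene, and dispense by multichannel.
5. Score in a spreadsheet. Call a marker present when its melt peak matches Chinese Spring and its Cq is within about three cycles, and flag late signals for repeating.

Validate on about 20 markers you've already mapped, keeping gels for those that distinguish homoeologues by size. If you have marker sequences, BLAST them against the Chinese Spring reference first, as many will then need only the consistently nested lines flanking their predicted bin.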